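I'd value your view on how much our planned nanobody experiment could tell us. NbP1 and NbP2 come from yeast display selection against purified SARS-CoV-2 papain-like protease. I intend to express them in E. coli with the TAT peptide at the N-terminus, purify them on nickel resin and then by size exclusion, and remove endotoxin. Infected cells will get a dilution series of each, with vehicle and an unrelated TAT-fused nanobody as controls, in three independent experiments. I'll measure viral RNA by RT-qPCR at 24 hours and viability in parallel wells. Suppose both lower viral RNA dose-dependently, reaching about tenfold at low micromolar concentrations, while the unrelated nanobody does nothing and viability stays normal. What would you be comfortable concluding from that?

If this result later proved misleading, the cause would have to be something the two binders share that the unrelated nanobody lacks. General effects of TAT, including interference with viral attachment, and of bacterial production are already represented in that control. Normal viability also makes cell loss an implausible explanation for a tenfold fall.

One concern is that N-terminal TAT sits near the binding loops and was absent during selection, so it could weaken binding. However, nanobodies commonly tolerate short, flexible extensions, and lost binding would tend to erase activity. It could make the potency look worse, but it would not create an effect confined to the two selected binders.

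The step the controls cannot see is what each nanobody meets inside the cell. Much TAT cargo stays in endosomes, and both binders might act through an off-target interaction or through greater charge or stickiness than the control. That would require two selected proteins to share an unintended activity strong enough to remove about 90% of viral RNA without harming cells. This is possible, particularly if their sequences are closely related, but it is less likely than engagement of their known target, which is essential for replication. Limited endosomal escape also fits the need for micromolar doses.

It would be reasonable to conclude that TAT-fused NbP1 and NbP2 have dose-dependent, nanobody-specific antiviral activity in these cells, lowering viral RNA about tenfold at 24 hours without detectable toxicity, most likely by binding papain-like protease. The experiment supports that claim as designed. It does not establish whether they block polyprotein cleavage, ubiquitin or ISG15 removal, or another function of nsp3, and it does not measure infectious yield. A non-binding loop mutant and an in-cell cleavage assay would strengthen the mechanistic claim, while a titre would extend it to infectious virus.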